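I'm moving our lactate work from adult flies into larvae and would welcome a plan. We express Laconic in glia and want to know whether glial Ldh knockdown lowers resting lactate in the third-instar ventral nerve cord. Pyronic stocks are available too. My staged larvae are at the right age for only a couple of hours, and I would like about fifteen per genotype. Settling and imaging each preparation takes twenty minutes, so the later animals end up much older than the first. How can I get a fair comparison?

Try collecting everything within your staging window, fixing it, and imaging afterward. Live imaging seems obligatory because fixation might release lactate and lock up the sensor. In adult mushroom bodies, however, relative resting differences remain detectable after brief cold fixation. The evidence is thin and does not cover larval glia, so begin by testing your tissue.

1. Bathe freshly dissected Laconic nerve cords in 40 mM lactate or PBS alone for equal times, then take them through steps 3 to 6. Lactate should lower the ratio. Use the shift and the scatter between animals to judge whether fifteen is enough. If there is no shift, a negative genotype result would mean nothing, and you should image smaller staged batches live.
2. Once the pilot works, collect knockdown larvae and background-matched controls at the same age and time of day.
3. Dissect in PBS, alternating groups and keeping the interval before fixation short and constant.
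4. Fix in ice-cold 4% paraformaldehyde. Anything from 30 to 45 minutes is the starting range, but every sample must get the same duration.
5. Rinse and mount in one medium. Image that day if possible. Otherwise, store slides in darkness at 4°C, and check stability with lactate controls stored beside them.
6. Excite the native donor fluorescence near 458 nm, collect both emissions, and remove background by linear unmixing. Calculate R = YFP/CFP, which for this sensor is Venus/mTFP.
7. Compare one value per larva for each anatomical region, since pooling could hide a local effect. A higher R in the knockdown means less lactate.
8. Examine a labeled region with little Ldh, if you can identify one. It should stay unchanged.
9. Repeat with Pyronic in separate larvae. A shift in the opposite direction would argue against an artifact of the shared fluorophores.

Report the direction of the difference. Fixed ratios do not establish concentrations, fixation may shrink the response by an unknown amount, and production rates still require live recordings.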